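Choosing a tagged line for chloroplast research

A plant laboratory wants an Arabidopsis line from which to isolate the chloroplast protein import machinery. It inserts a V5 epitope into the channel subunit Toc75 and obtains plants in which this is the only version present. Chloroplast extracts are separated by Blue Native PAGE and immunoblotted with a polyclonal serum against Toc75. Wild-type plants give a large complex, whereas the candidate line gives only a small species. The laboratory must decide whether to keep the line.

Discarding the line on this evidence could waste a usable reagent. A serum may bind a free subunit well yet miss the assembled form, in which epitopes spared by the insertion can lie beneath partner proteins. How often this happens is unknown, so each line needs its own check.

Verify envelope localization, protease accessibility alongside a protected stromal marker, and solubility in detergent. Then divide one extract between two native blots, probing one for Toc75 and the other for V5. Run untagged plants and a functional line tagged at another position as controls. Optimize antibody concentration and exposure under native conditions.

The tag can escape detection too, so measure precursor import into isolated chloroplasts and assess how fully the construct restores growth at normal expression.

A specific large band on either blot demonstrates some assembly, without measuring its extent. Import without such a band leaves open a concealed, sparse or detergent-labile complex, or an active smaller unit. A verdict of poor assembly or stability requires that both probes reveal only small forms and that import be correspondingly altered.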